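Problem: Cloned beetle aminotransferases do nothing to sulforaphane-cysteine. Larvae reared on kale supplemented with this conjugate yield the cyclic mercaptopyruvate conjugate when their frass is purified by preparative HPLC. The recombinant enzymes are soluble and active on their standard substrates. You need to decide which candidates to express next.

The usual response is to clone more aminotransferases, but the isolated product never established transamination. It can form spontaneously during purification from a 4-amino analogue that retains the cysteine nitrogen.

Inject fresh frass extract without cleanup and look for [M−H]⁻ 295.025 eluting before 296.009. Then feed conjugate containing [¹³C₃,¹⁵N]cysteine. If the earlier peak gains four daltons and the later one three, prioritize enzymes that oxidize amino groups, such as L-amino acid oxidases. These remain unproven candidates, suggested by a single beetle species, so first check whether larval extracts need oxygen or a keto acid.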